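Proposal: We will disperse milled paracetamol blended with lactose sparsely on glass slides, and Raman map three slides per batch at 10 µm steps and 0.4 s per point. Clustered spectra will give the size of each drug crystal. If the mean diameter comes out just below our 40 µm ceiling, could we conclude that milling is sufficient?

Review: Not yet. Size here means the extent of recognisable signal. When a signal tails off at an object's perimeter, the outer zone can fail classification, leaving only a core to be measured.

Your crystals could thus appear smaller than they are, and a coarse batch could pass, although losing the smallest crystals would pull the mean the other way. Rapid maps of microplastics can underestimate number and especially area, but reports are mixed, and for paracetamol this is only a suspicion.

Please count and size the crystals in darkfield images, with segmentation validated against hand-marked fields. Distinguish drug from lactose with one longer spectrum near each centre, starting at about 20 s and at a power that leaves crystals intact. Compare mapped and optical outlines on one slide to check for shrinkage, and judge the batch on the optical diameters of confirmed drug crystals.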